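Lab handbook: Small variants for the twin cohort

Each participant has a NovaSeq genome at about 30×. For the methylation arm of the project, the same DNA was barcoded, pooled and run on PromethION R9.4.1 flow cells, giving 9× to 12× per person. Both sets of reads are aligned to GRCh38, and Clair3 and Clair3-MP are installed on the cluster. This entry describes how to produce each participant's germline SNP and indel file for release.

Release Illumina-only calls by default. At our usual depths, including the PromethION reads can roughly triple the error.

1. Measure aligned depth per participant on each platform. A pool's total yield hides how little each barcode received.

2. Take the better single-platform callset as the baseline. Here that will normally be Clair3 on the NovaSeq reads, and anything more elaborate must beat it.

3. If Illumina depth is about 20× or more and Nanopore depth is near 10×, leave the Nanopore reads out. This step matters most. Sparse, noisy reads propose weak candidates and disagree about the lengths of homopolymers and short tandem repeats, spoiling indel calls that were already right. A model trained on this mix of depths still suffers.

4. If an Illumina library falls below roughly 15×, call both platforms together. The short reads now miss enough alleles that even 10× Nanopore helps.

5. Reconsider participants whose long reads are topped up. An overall gain takes about 20× Nanopore alongside 20× Illumina, or 30× alongside 30×, and is unlikely with 50× Illumina. The benefit lies in SNPs and in duplicated or poorly mappable regions, so still prefer Illumina for genome-wide indels. Any file stitched from two callsets needs its own validation.

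6. Before release, downsample a truth sample that was excluded from model training to our depths. Call each platform separately and both together. Score SNPs and indels apart, across the genome and within homopolymers, tandem repeats and duplications, because one total can conceal a loss.

7. Calculate (1 − joint F1)/(1 − baseline F1), and approve joint calls only where it is below one. Do not skip this check. The cutoffs above rest on narrow evidence, other labs report mixed results, and a change of chemistry or caller could move them.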